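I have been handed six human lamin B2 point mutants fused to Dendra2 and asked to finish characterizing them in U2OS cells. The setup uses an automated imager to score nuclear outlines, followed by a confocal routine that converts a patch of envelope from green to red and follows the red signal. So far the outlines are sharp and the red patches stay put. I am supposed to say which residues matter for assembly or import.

What would keep a red patch in place? Polymerization would, but these constructs retain their CaaX motif, so the farnesyl anchor might too. Photoconversion reports movement just as bleaching does, and it inherits the same blind spot. The anchor could also explain the sharp outlines. My two instruments may be agreeing about membrane attachment.

I therefore need fourteen constructs: wild type and six mutants, each with the motif intact and with its cysteine changed to serine. I must include the unanchored wild type, or I will blame the mutations for the weaker rim that anchor loss causes anyway.

I will keep the cell line and expression level matched, score localization at 24 and 48 hours, and compare red signal loss within the same compartment and background. A mutant that departs from wild type only when unanchored goes forward to a purified-protein assembly assay.

The support for this comes from bleaching a fly lamin, so I cannot assume it happens here. For now I will write that no difference was detected and that anchoring could be hiding one.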